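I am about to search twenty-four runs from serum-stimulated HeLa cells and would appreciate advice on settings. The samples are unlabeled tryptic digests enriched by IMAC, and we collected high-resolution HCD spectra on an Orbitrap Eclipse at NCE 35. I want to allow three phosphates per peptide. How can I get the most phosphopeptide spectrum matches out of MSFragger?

Most people would start with variable phosphorylation on S, T and Y, then perhaps add labile offsets to cover both retention and loss. At your collision energy, however, so little phosphate survives on serine and threonine that the variable forms contribute many candidates and little evidence. Expect offsets alone to give about a third more matches than the standard search and about 15% more than the combination. Combining them is competitive only at gentler energies, around NCE 25.

1. Untick variable phosphorylation entirely.
2. Choose labile mode and restrict offsets of 0, 79.96633, 159.93266 and 239.89899 to S, T and Y. The last two handle your doubly and triply phosphorylated peptides.
3. Switch on delta mass localization and enter −18.01056 as the fragment remainder. Retain neutral loss removal, and leave the diagnostic and peptide remainder fields blank.
4. Have shifts reported as variable modifications, then apply Percolator and a 1% FDR filter.
5. Determine positions in PTMProphet's lability mode without the phosphoric acid loss, which invites confusion with water loss.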